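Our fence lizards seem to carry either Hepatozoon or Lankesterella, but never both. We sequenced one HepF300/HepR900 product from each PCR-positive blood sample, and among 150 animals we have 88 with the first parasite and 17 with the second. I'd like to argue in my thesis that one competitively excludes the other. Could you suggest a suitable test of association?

Your assay could create that pattern by itself. These primers favor Lankesterella over Hepatozoon, so a lizard with both can read cleanly as Lankesterella alone. Regard Hepatozoon status in those 17 as unknown, and resolve it by hemogregarine-specific HEMO PCR or melt-curve qPCR. Gamonts on a smear also count as hemogregarine infection, but a blank smear decides nothing. Rebuild your table before testing association, remembering that Hepatozoon reads do not rule out Lankesterella either. The bias is only thinly documented, so check your assays on known mixtures before arguing for exclusion.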